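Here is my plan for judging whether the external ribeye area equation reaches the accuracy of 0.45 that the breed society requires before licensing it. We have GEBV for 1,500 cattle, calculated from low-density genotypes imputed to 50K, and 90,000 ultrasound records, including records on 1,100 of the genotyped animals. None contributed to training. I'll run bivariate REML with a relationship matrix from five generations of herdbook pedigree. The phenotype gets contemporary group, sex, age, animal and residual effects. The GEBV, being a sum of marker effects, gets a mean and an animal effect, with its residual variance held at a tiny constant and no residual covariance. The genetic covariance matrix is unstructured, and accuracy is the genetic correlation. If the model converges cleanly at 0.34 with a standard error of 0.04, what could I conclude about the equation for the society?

An estimate of 0.34 with a standard error of 0.04 has an upper confidence limit near 0.42, so sampling error alone is unlikely to explain the shortfall. Your animals are independent of training, and the ultrasound records should anchor the phenotype's genetic variance well. That interval, though, is conditional on the model being right.

A sum of marker effects is strictly additive when it is calculated from true genotypes. Yours are calculated after imputation, and a wrongly imputed allele changes an animal's GEBV without having come from either parent. Some errors will be shared within families, but others will behave as individual noise. Mistakes in the herdbook would create further disagreement between GEBV and pedigree. Nothing you have given shows that either source is negligible.

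With the residual held near zero, REML must treat all that disagreement as genetic. It has to explain noisy differences between close relatives as Mendelian sampling, which can inflate the genetic variance of the GEBV by more than the noise's simple share. The covariance with ribeye area need not rise to match, so the correlation would tend to fall. Clean convergence would not reveal this. Holding the covariance constant, the variance would need to be inflated by about 75% to reduce 0.45 to 0.34. That is a lot, and the equation may really fall short, but inflation of only about 20% would undermine a confident rejection.

The distinction also affects what is being licensed. Freeing the residual gives the correlation for the heritable part of the GEBV, whereas breeders using this imputation receive the noise too. Their accuracy would be roughly that correlation multiplied by the square root of the GEBV's heritability.

I would not yet tell the society that the equation fails. Refit the same data with the GEBV residual variance and residual covariance estimated, and report the heritability alongside the correlation. If heritability is near one and the estimate stays near 0.34, you can conclude that it misses the standard. Otherwise, the refitted estimate and its interval should replace yours.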